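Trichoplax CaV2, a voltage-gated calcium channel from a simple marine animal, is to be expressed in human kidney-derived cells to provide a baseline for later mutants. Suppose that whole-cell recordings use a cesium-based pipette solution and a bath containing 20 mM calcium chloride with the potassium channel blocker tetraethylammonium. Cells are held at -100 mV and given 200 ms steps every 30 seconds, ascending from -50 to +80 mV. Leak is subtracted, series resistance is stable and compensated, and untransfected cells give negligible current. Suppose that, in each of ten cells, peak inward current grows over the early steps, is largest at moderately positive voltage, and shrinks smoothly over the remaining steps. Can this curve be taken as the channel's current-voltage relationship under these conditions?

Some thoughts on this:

The shape is what I would expect from a calcium channel. Depolarization opens more channels, so inward current grows until activation nears its maximum, then falls as the driving force shrinks. Calcium at 20 mM screens membrane surface charge and shifts activation positive, which fits the position of the peak.

Because the steps ascend, later voltages are also measured later in the recording, and calcium currents can run down as the pipette dialyzes the cell. If the increments are 10 mV, fourteen steps take six and a half minutes. Even a hypothetical 20 percent loss over that time would be under 2 percent between neighboring steps. Opening probability changes severalfold per step on the rising limb, and the inward driving force largely disappears toward +80 mV. Such drift would trim the late points a little while hardly moving the peak. A collapse severe enough to create the peak would have to arrive at a similar moment in ten separate cells, and the smooth decline needs no such explanation.

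Could inactivation carry over between pulses? Each 200 ms step is followed by a rest about 150 times longer at -100 mV, which strongly favors recovery. That interval also lets entering calcium diffuse away and be cleared, while the bath is far too large a reservoir to be depleted. Measuring the peak further limits the influence of inactivation within a pulse.

An outward current growing at positive voltages could also imitate the falling limb. However, cesium and tetraethylammonium suppress potassium currents, leak is subtracted, and untransfected cells show almost nothing. Any cesium leaving through the expressed channel near reversal is part of its behavior in these solutions. Stable, compensated series resistance likewise makes a creeping voltage error unlikely.

Yes, I would take this curve, with good confidence, as the peak current-voltage relationship of Trichoplax CaV2 under these conditions and use it as the baseline for the mutants.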